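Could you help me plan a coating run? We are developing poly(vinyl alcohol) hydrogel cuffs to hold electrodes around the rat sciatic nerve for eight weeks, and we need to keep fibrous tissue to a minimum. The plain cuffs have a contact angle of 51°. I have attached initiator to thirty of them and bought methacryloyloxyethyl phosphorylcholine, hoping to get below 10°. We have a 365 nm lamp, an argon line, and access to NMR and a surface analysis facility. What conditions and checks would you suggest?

Very low angles on a gel like yours tend to arise when chains grow unchecked into a hydrated layer micrometres deep. That growth can also roughen the surface, and the cuff may end up in a far thicker capsule than a plain one. Please drop the 10° goal and aim for a smooth brush of about ten repeat units.

1. Include free, sacrificial initiator, which matters more than anything else here. Expect a chain length near conversion × [monomer]/[free initiator].

2. Place the cuffs in an aqueous bath of 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate as the free initiator, and 10 mM NaBr. Add CuBr₂ and tris(2-pyridylmethyl)amine at 1:4. The nominal catalyst level of 50 mM is unusually high, so try less on spare cuffs and measure the copper they retain.

3. Bubble argon through for at least 30 minutes, give them 20 hours under your lamp, and wash them extensively.

4. Follow vinyl signal loss by NMR against an internal standard to obtain conversion and estimate length. Look for surface phosphorus as proof of grafting. A successful cuff should still read close to 51° and show no distinct coating when sectioned for electron microscopy.

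5. Have the facility profile plain and coated cuffs optically without changing settings. Around 1.5 µm RMS is a reasonable goal, provided it does not exceed your plain cuffs. If roughness climbs severalfold, repeat the run with more free initiator.

6. Implant both kinds, then score how often capsules form, how thick they are, and their collagen per area. Neither wetting nor a protein adsorption assay can replace this.

Short brushes can prevent encapsulation, but the evidence comes from the peritoneum of one mouse strain at a single time point, and roughness is only the likeliest reason that thick ones fail. Run a small eight-week pilot on the nerve before using all your cuffs.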